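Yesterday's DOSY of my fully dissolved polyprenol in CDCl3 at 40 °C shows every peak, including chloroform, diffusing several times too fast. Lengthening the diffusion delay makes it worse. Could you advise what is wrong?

This is almost certainly convection. Heating from below creates a temperature gradient along the tube, and chloroform, with its low viscosity, starts circulating very easily. The experiment reads that flow as extra diffusion for every peak. The delay dependence is the giveaway, since true diffusion coefficients wouldn't change and a gradient calibration error would give the same factor at every delay.

For the next run, I'd make the first two changes together and add the others if needed:

- Run near room temperature, ideally with the heater off if the room is stable. Your polyprenol should stay dissolved. Allow 10 to 15 minutes for equilibration.
- Use a convection-compensated double stimulated echo sequence, such as dstebpgp3s on Bruker. It sacrifices at least half the signal, so allow about four times the scans if sensitivity is tight.
- Switch to a 3 mm tube, because a narrower bore strongly suppresses circulation. Keep the liquid column as short as will shim properly, around 35 to 40 mm.
- If you need 40 °C, increase the temperature control gas flow within the probe's limits, without making the tube lift or vibrate.

Start with a diffusion delay of 50 to 100 ms, a total gradient duration of about 2 ms and 16 steps from 5 to 95% strength. Adjust the duration until the polyprenol signals fall to about 5 to 10% at the last step.

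To check the fix, compare delays of 50 and 150 ms. The coefficients should agree within a few percent, and residual chloroform should be a little above 2 × 10⁻⁹ m²/s at 25 °C. If they still drift, try a more viscous solvent such as tetrachloroethane-d2, bearing in mind that the true coefficients will change too.

Yesterday's data need replacing. Scaling them to chloroform won't work, because flow adds to the apparent diffusion and distorts the slower polyprenol proportionally more.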